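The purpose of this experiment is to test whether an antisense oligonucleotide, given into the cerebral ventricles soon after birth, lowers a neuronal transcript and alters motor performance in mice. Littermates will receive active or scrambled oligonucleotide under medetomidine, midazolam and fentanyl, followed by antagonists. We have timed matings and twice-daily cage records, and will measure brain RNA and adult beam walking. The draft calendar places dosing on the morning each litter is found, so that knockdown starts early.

**Age at dosing.** The calendar will move to 48-72 hours after birth. Whatever is injected into the brain, this anaesthetic regimen can be expected to kill younger pups, including one-day-olds. They wake normally and die 12-24 hours later, so waking will not count as evidence of safety. Dose reduction and extra nursing are not established remedies. Any earlier dosing would require approval for a different anaesthetic.

**Procedure.**

1. We will count from the latest possible birth time of the last pup and aim for 54-60 hours, which gives a margin but is not a proven optimum.
2. Litters already losing pups will not be enrolled.
3. Subject to veterinary confirmation, pups will receive medetomidine 0.5, midazolam 5 and fentanyl 0.05 mg/kg subcutaneously, in a total of 2.5 µL/g. Each drug's volume in µL equals dose in mg/kg multiplied by weight in grams, divided by concentration in mg/mL.
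4. Once anaesthesia is deep, after 5-10 minutes, we will inject up to 2 µL per ventricle.
5. Within 30 minutes of induction, we will give atipamezole 2.5, flumazenil 0.5 and naloxone 1.2 mg/kg. Separate analgesia will replace the opioid cover that naloxone removes.
6. Pups will be kept warm, with breathing, colour and milk spots recorded repeatedly for 24 hours, overnight included, and daily thereafter.

**Survival.** Evidence for the exact age limit is thin. We will first treat a few pups and enrol further litters only after they have fared as well as untreated littermates for at least 24 hours. Survival will be reported as the number alive divided by all pups enrolled in each group, at 24 hours, weaning and testing.

**Efficacy.** Knockdown will be compared between active and scrambled groups, accounting for litter, and distribution will be checked histologically. Poor delivery will prompt a review of oligonucleotide dose or injection sites at the same age. Beam walking will include untreated and anaesthesia-only controls, because subtle lasting effects of the anaesthetic have not been excluded.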